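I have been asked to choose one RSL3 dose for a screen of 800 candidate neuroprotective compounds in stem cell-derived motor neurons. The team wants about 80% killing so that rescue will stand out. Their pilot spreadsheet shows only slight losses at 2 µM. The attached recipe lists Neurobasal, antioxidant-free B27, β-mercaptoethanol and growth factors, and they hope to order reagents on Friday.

Most people would raise the dose until enough neurons died. That could leave me screening against off-target toxicity, because β-mercaptoethanol (BME) may be suppressing ferroptosis. It is known for supplying cysteine, but it can also protect against direct GPX4 inhibition by RSL3. Choosing antioxidant-free B27 does not remove it.

I need a new pilot from one batch of neurons, plated at equal density with and without BME. Labs disagree about this protection, so I want to see it here. The BME-free wells need a thorough medium exchange and BME-free drug dilutions, since topping up with an equal volume would leave half behind.

Both sets get twofold RSL3 steps from 2 µM to below 1 nM for 24 hours. Viability is 100 × (treated − blank) / (vehicle − blank), with controls matched to each medium.

Provided the vehicle wells tolerate removal, I will take the dose leaving 20% viability on the BME-free curve, which could be in the nanomolar range. Once 1 µM ferrostatin-1 rescues that dose, we can screen in the same medium.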